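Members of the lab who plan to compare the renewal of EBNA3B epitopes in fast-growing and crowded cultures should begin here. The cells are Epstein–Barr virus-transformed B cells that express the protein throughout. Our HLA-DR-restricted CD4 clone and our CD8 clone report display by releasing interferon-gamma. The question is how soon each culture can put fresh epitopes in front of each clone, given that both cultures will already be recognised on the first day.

1. Reserve untreated cells as your reference. Class II cannot serve, because acid removes its detectable epitopes along with class I's in these cells.
2. Give washed cells 20 minutes on ice in 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, so that existing display cannot mask renewal.
3. Neutralise, wash and reculture at the original densities, since the cells survive and present again.
4. Fix samples immediately and over several days to preserve each time point.
5. Test both clones, subtract antigen-negative background, and compare how quickly recognition returns.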